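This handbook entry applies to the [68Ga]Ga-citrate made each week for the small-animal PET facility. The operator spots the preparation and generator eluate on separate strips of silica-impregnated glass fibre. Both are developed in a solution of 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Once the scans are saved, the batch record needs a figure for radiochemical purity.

A hasty result from raw counts can misstate purity by including background and ignoring decay during scanning. The ordinary corrected calculation deals with both.

1. Record the support, because it determines how the scan is read. On Whatman paper in aqueous acetate, free 68Ga can divide between Rf 0.2 and 0.95, and the faster portion passes for product. Our strips are iTLC-SG, so that problem does not apply and the existing scans can be used.
2. Confirm that the eluate gives a single peak near Rf 0.1, with nothing at the product position near 0.9. Experience varies between laboratories, and this verifies our own materials.
3. Divide the product scan at about Rf 0.5, since the baseline there separates the two species.
4. Correct for background and decay, so that the regions are comparable. Report 100 × product counts / total strip counts, which must exceed 95%.
5. Run the routine colloid strip on iTLC-SG in acid-citrate-dextrose solution A, which moves both soluble species to the front. Record the origin percentage without subtracting it again, because step 4 already treats colloid as impurity.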